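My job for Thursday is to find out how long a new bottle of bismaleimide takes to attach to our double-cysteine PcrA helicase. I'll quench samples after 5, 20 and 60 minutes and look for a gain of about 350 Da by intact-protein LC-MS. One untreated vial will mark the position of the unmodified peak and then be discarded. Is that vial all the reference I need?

I'd be wary if I were comparing activities. The nearby cysteines can form their own disulfide and lock the helicase on, even in 10 mM DTT, and then I'd need to titrate DTT beside crosslinked enzyme to find a baseline.

But this vial only marks a mass. A disulfide removes 2 Da, which can't disguise an addition of about 350 Da. Whether the reference is oxidized or reduced, I'll assign the same peaks as modified. I'll use the untreated vial as it is and run the time course.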